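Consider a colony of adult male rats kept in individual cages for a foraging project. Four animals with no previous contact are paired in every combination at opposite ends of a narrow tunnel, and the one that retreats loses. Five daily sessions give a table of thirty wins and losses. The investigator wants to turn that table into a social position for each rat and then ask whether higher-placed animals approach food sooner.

Suppose each winner reflects an existing relationship plus chance. Strangers have no relationship, and brief tunnel contests probably build little, so expect reversals all week, although totals still yield ranks. The relationship must therefore come first. Stage resident-intruder encounters for every pair, once in each home cage, then retest. Because submission is relative, calculate A/(A+B) from the opponents' defensive durations. In matched mice, higher shares predict lower rank, whereas attacks and weight don't. Laboratories' results are mixed and rats need separate validation, so check that winners repeat more often than coin flips would.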